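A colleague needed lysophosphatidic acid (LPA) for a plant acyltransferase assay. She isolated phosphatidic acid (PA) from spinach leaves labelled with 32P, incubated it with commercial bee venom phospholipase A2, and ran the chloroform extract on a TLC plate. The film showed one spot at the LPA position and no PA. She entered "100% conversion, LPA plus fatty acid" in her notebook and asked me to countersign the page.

Count the aqueous phase first, after removing leftover LPA with butanol. Subtract the corresponding counts from a no-enzyme control and divide by the input to obtain the fraction dephosphorylated. Commercial bee venom enzyme can convert some LPA to monoglyceride, probably through a contaminating phosphatase. The label then leaves as water-soluble phosphate, while the monoglyceride remains in the chloroform, invisible on film. Her single spot therefore proves neither yield nor purity. Before signing, I would also want a primuline-stained plate, run in a neutral lipid solvent with a monoglyceride standard.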